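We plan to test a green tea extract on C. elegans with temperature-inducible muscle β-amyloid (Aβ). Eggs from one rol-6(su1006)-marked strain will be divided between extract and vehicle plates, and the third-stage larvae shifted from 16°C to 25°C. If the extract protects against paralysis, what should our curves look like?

Best answer: Your marker affects movement, and movement is what you score. A label like that can pass for a treatment effect when one group has it and the other doesn't. In this assay, Rollers paralyze later than strains carrying the same construct with intestinal GFP, for unknown reasons, so they can look protected beside them.

Your groups, though, come from one strain. They already share a marker, which therefore can't open a gap between them. Expect a protective extract to move the curve to the right of the vehicle curve.

Go ahead as usual. Score every two hours, using three populations totaling over 100 worms per condition, and compare times to 50% paralysis within each of at least three runs.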